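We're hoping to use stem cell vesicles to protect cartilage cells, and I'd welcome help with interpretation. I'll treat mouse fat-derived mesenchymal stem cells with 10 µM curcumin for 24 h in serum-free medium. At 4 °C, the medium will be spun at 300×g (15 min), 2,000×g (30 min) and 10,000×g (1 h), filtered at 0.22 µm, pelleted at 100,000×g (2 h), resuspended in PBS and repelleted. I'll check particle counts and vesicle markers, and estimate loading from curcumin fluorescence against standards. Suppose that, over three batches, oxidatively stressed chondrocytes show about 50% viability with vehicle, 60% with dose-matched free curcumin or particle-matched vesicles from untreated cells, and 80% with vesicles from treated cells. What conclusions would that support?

The obvious reading is that vesicles from curcumin-treated cells protect better than either free curcumin or ordinary vesicles, improving viability by about 30 percentage points compared with 10.

Curcumin is poorly soluble, so could precipitated drug have pelleted with the vesicles and produced that advantage? It would have to escape an hour at 10,000×g and a 0.22 µm filter, then persist through the PBS wash. The early steps remove crystals and larger aggregates, and the wash removes most dissolved drug, so little should carry over from a starting concentration of only 10 µM. Any that did would also count towards your measured dose, and that entire dose given as free curcumin yields only 60% viability. Even adding its full benefit to that of ordinary vesicles would predict roughly 70%, so a trace of free drug is a poor explanation for 80%.

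The straightforward conclusion therefore holds, provided the difference is consistent across your three batches. Curcumin treatment yields a vesicle preparation that protects oxidatively stressed chondrocytes in culture better than the same number of untreated-cell vesicles or the same dose of free drug. The benefit could come from better curcumin delivery, altered vesicle cargo or both, and in each case these are the vesicles to take forward.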